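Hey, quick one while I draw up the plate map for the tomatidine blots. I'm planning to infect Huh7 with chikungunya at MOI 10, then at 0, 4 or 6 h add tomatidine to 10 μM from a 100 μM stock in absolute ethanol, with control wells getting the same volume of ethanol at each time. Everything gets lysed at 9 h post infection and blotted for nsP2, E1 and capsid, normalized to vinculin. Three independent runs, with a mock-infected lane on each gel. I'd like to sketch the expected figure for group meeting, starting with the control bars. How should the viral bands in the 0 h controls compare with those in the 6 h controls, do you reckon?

I'd expect the 0 h controls to be much weaker, possibly blank, because your dilution puts 10% ethanol in the wells.

Going from 100 μM to 10 μM is only tenfold, giving roughly 1.7 M ethanol, enough to suppress translation and kill many Huh7 cells. The 0 h wells get nine hours of that, including entry and early replication. The 6 h wells get three, after viral protein has already accumulated. Vinculin may fall too, and normalizing won't rescue the comparison. Matched vehicle just means both arms are damaged.

Make a 10 mM stock, checking that it dissolves, and dilute 1:1,000. At 0.1% ethanol, you can sketch roughly equal control bars.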